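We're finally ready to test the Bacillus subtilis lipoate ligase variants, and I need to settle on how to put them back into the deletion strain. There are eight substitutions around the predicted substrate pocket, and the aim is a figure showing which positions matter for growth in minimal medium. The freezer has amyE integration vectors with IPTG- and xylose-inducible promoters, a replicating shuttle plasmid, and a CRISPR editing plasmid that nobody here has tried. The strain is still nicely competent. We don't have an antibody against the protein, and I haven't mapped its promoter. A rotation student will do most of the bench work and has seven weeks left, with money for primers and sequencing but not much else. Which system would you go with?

Go with the IPTG-inducible amyE vector. It gives stable, single-copy, tunable expression without needing the native promoter. Xylose induction can be repressed by glucose, multicopy expression can hide partial defects, and troubleshooting CRISPR could consume the rotation.

Clone wild type with a good ribosome binding site, both untagged and with a primer-encoded FLAG or His tag, whichever you can borrow an antibody for. If the tagged version complements, use it as the mutagenesis template. Sequence each insert, transform linearized plasmid, and confirm double crossovers on starch plates and by PCR. Budget two weeks for wild type, two for variants and two for growth curves, leaving one spare.

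Have the student confirm the deletion's phenotype in week one. An lplJ single mutant still makes its own lipoate, so if that is your gene, you need a synthesis-deficient background, such as a lipM deletion, with lipoate supplied.

Wash the precultures to limit carryover, then compare variants, wild type and empty vector at 0, 10, 100 and 1,000 µM IPTG in three independent runs. Build the figure around the lowest dose at which wild type fully rescues, which may be zero. Cells need very little lipoate, so even a badly damaged ligase may support growth when induced. Count variants that need more IPTG than wild type as impaired. If all eight grow uninduced, try a weaker ribosome binding site before calling any position dispensable. Without a blot, you can say a position matters for function, but cannot distinguish lost activity from instability.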